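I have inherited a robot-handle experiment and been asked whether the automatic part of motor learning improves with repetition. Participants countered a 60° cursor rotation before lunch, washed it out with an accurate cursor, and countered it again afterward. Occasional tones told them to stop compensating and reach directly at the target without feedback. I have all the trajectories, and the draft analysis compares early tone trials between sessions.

Each tone trial records implicit adaptation plus whatever aiming the person failed to switch off. After lunch, the remembered strategy arrives early, so these trials could rise even if adaptation fell.

I need a rerun without switching. Participants will always try to hit the target and report their aim before every reach in both sessions. I will calculate hand angle minus reported aim, then check it against closing no-feedback blocks aimed at the target. Accurate washout feedback also dampens later adaptation, so I will judge any decline against first-time learners given equally long accurate-cursor practice.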